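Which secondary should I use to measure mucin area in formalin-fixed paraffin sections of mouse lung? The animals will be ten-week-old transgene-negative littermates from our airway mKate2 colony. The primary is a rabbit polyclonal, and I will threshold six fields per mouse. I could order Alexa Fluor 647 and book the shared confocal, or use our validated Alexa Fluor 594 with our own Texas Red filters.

**Best answer:** The familiar worry about an anti-mouse secondary binding tissue immunoglobulin doesn't arise with your rabbit primary.

What made me pause was a possible built-in label sharing the stain's channel. Signals can outlive rough handling because a remnant is enough to detect. Fragile ubiquitin linkages, for example, can be identified by mass spectrometry even after boiling and digestion. Likewise, mKate2 can fluoresce after paraffin processing, so expressing cells would be expected to swell an Alexa Fluor 594 area.

But the protein has to be there to begin with, and your mice don't carry its gene. Use your Alexa Fluor 594, set the threshold from your ordinary staining controls, and apply it to every field.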